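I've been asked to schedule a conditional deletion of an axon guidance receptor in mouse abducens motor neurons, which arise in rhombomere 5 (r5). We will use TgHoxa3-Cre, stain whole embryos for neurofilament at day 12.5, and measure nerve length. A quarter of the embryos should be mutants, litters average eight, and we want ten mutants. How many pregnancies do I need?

I'm relying on one driver to hit an entire population, and any spared cells could build a normal nerve and hide the effect. That requires some of my neurons to originate where the driver is inactive. TgHoxa3-Cre has such a region: although described as r5/r6, it omits caudal r6. Anyone excluding an origin in those segments needs MafB-Cre, which covers it.

My neurons come from r5, though, inside the recombined territory. The gap contains none of them, so I need no second driver. At two mutants per litter, five pregnancies give ten on average. I'll book seven to allow for chance and keep TgHoxa3-Cre.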